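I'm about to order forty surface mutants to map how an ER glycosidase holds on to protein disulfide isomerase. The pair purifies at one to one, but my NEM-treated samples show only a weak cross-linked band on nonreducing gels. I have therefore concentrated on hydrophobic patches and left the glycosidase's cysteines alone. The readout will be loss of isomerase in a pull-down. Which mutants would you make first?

Start with cysteines, because your panel assumes noncovalent binding and the gel cannot establish that. It sets only a floor on linkage. The isomerase's resolving cysteine can apparently remain shielded from NEM and destroy most of the cross-link as the sample denatures. Raising the dose will not rescue it.

First, confirm the molar ratio on a reducing gel after size exclusion. Next, substitute alanine for the second cysteine of each isomerase active site in separate constructs. Treat mutant and wild-type complexes with 20 mM NEM for 10 minutes at room temperature, followed by nonreducing SDS buffer at 95°C for 5 minutes. From equally loaded lanes, compute 1 − (nonreduced monomer signal ÷ reduced monomer signal).

If one mutant is largely linked and migrates like the original complex, mutate the glycosidase's candidate linking cysteines. This matters because the isomerase mutant could merely be stabilizing a passing intermediate. A stable glycosidase variant that loses its partner suggests a disulfide-dependent interaction, so center your surface panel around that residue. Few complexes have been examined this way, so await your own results before ordering.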